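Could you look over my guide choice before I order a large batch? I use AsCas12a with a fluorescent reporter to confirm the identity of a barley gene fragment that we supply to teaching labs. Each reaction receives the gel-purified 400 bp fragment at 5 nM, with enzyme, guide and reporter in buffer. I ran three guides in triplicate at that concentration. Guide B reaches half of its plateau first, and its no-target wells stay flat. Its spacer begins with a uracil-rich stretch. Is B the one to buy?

Rejecting B for its uracils would throw away your fastest guide. Uracil-rich seeds are a concern when Cas12a must search through abundant unrelated DNA, where it pauses at sites with a PAM and a matching seed. Purine-rich, low-GC seeds tend to be slowed least in those samples.

Your input is a gel-purified fragment, so there is essentially no unrelated DNA to search. Your buffer measurements already represent the working assay. Choose as usual, by the shortest control-subtracted half-time with clean blanks, and order B.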